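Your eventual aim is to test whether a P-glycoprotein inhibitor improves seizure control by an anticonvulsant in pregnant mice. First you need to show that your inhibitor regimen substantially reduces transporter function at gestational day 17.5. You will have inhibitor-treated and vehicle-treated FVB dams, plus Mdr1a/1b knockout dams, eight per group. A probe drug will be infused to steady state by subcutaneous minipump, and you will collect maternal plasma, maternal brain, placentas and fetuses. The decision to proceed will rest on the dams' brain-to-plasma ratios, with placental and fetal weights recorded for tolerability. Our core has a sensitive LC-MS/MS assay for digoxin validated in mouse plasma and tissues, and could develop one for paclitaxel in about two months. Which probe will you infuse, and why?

The decision rests on maternal brain-to-plasma ratios, so I need a probe whose exclusion from brain depends mainly on P-glycoprotein. It must first stay dissolved in a warm pump and leave the subcutaneous pocket. Low-dose digoxin should manage that, whereas paclitaxel precipitates readily, and its usual solubiliser can itself inhibit the transporter.

Once in plasma, digoxin can leave through kidney, bile and gut. Pregnancy and the inhibitor may both change that clearance, but dividing by plasma concentration at steady state largely cancels the effect. Its modest protein binding makes falling albumin a minor concern. Metabolites and the digoxin-like substances of pregnancy could confuse an immunoassay, but LC-MS/MS should distinguish them.

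Some drug will cross the placenta, where other carriers and fetal genotype could complicate interpretation. That matters little here, because fetal concentrations do not decide anything. Fetal and placental weights do matter for tolerability, and an antimitotic probe could compromise them.

At the brain, uptake carriers may also handle digoxin, and the inhibitor could touch those. Still, I expect efflux to dominate, and the pregnant knockouts show what complete loss looks like. Blood trapped in the tissue will slightly raise the lowest ratios, but should not conceal a severalfold difference.

Digoxin that gets inside can bind the neuronal sodium pump and accumulate. Knockouts could therefore equilibrate slowly and suffer toxicity at doses that normal dams tolerate. The sensitive assay helps, since it allows a very low infusion rate over several days. Nothing along this route gives paclitaxel an advantage worth two months.

I will infuse digoxin and judge the inhibitor by how far it moves the ratio from the vehicle value towards the knockout value. My one precaution is a small run-in with pregnant knockouts, sampled at two infusion durations, to confirm a tolerated dose and a stable ratio. I am confident in the probe, and expect eight dams per group to reveal substantial inhibition.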